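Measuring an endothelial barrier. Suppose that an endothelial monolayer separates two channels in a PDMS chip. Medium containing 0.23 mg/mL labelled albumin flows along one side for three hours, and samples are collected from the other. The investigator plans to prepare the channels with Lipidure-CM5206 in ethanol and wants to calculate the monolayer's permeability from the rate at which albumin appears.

An outlet sample counts only the albumin that both crosses the cells and stays in solution. Permeability is calculated as P = J/(AΔC), where J is the amount crossing per unit time, A is the barrier area and ΔC is the concentration difference. Loss to the walls lowers the apparent J and makes the barrier seem tighter.

Having applied a coating does not rule this out. When Lipidure-CM5206 is delivered in pure ethanol, PDMS can continue to adsorb albumin as the untreated material does. Delivery in ethanol/chloroform reduces adsorption.

Dissolve the polymer to 0.5 wt% in one part absolute ethanol to nine parts chloroform by volume. Handle this toxic solvent in a fume hood, and test a brief exposure on a spare chip for swelling damage. Dry the coated chip thoroughly, then autoclave it for 20 min at 120 °C.

The receiving channel contains more dilute albumin, and the supporting membrane may be another material, so measure cell-free recovery at the expected receiving concentration. For this assay, seed the endothelium in chips coated from the mixed solvent.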